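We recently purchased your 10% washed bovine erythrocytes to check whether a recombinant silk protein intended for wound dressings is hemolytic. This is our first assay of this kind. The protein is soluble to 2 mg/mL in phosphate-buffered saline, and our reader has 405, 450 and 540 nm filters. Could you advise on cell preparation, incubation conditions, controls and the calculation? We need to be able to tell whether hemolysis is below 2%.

I'd use 2% cells for one hour at 37°C and read at 540 nm. Wash the cells in PBS, spinning at 800 × g for five minutes, until the supernatant is colorless, then resuspend to 4% (2.5 times the original volume).

Mix 150 µL of cells with 150 µL of protein in triplicate, giving a twofold series from 1 mg/mL final. Include bovine serum albumin (BSA) in PBS at the same mg/mL concentrations as the negative control, PBS alone, 1% final Triton X-100 as complete lysis, and cell-free protein blanks at each concentration. Washed cells can lyse in plain PBS while added protein can protect them, so using PBS as zero could hide more than your 2% limit. Mix gently, since silk can aggregate with shear. After incubation, spin again and transfer 150 µL of supernatant to a flat-bottomed plate, avoiding the pellet and bubbles.

Subtract the matching cell-free blank from each reading. Percent hemolysis is then 100 × (sample − BSA control) / (Triton control − BSA control). Report PBS alone separately. Silk may simply protect less well than BSA, so check a small excess for dose dependence and against a second inert protein.

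To show you can resolve 2%, dilute fully lysed cells to make 0.5, 1, 2 and 5% standards. If 2% isn't clearly above background, read at 405 nm, which is several times more sensitive, and dilute the Triton control into range, correcting for that dilution. Repeat on three days and check that the upper 95% confidence limit is below 2%.

Bovine cells are fine for screening, but the finished dressing will probably need testing under ISO 10993-4, commonly by ASTM F756, which uses rabbit blood.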